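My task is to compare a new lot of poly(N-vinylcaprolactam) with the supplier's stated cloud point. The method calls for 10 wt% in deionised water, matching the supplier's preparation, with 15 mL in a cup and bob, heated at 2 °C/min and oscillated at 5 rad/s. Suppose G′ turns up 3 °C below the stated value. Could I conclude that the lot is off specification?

Salt would be everyone's first suspect, but both preparations use deionised water.

What bothers me is comparing an absolute temperature from a moving ramp with one from different apparatus. Every heated apparatus has one response time for its contents and another for its thermometer, so each carries its own rate-dependent offset. In mine, a sensor warming behind the solution would make a good lot seem to change early. Poly(N-isopropylacrylamide) can read low on fast cup-and-bob ramps, perhaps for that reason. Reports conflict, and this is a different polymer, so I have something to test rather than a correction to apply.

I might also be comparing different events. Associating chains can raise G′ in a pre-gel state, before either a gel or a cloud appears. Together these effects could supply all three degrees, so I couldn't reject the lot.

I'll measure fresh portions at four rates spanning 0.2 to 2 °C/min, see which way the onset travels, and keep the value at which the slower runs settle. I'll check the sensor against a thermocouple dipped in the solution. That result will be recorded as a rheological onset, and acceptance will rest on a turbidity measurement made by the supplier's method.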